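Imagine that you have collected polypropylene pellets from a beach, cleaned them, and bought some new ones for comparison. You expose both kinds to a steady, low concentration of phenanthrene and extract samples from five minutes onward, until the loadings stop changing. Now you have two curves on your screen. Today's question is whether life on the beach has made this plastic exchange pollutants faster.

A hurried answer could point in entirely the wrong direction. Put one exponential through zero and you lump two things together: the rush while diffusion layers form, and the slower approach to equilibrium. Your rate constant can come out several times too large, even with a handsome fit. If the beach pellets have the bigger rush, they can look faster when their constant is actually smaller.

So cross out (0,0). Yes, the pellets were clean, but that point pulls you back toward the same mistake. Fit loading as q = qe − (qe − q0)exp(−kt), where qe is the plateau and the adjustable q0 accounts for the rush.

Next, carry those estimates into dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]. Have the computer integrate from zero and fit four positive parameters. Guess r0 from the opening slope and try various relaxation times τ. Does it repeatedly cure the early misfit? Then use its k.

Finally, compare the plateaus separately, because plastic that holds more can also let go more slowly.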